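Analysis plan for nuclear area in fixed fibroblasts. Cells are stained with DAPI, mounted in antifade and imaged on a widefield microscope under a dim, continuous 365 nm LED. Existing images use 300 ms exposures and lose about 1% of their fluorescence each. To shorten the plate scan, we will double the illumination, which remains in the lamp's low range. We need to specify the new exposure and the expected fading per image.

These images arise from molecules absorbing single ultraviolet photons, far below saturation. Signal and bleaching rate are then both approximately proportional to intensity. Choosing a bleaching exponent becomes a problem with pulsed two-photon excitation, where assuming a cube can overstate DAPI's fading. A dim continuous LED produces negligible two-photon excitation, so ordinary linear scaling applies.

We will keep intensity multiplied by time constant, halving the exposure to 150 ms. We expect the same photon counts and about 1% loss per image, and will segment nuclei with the existing settings.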